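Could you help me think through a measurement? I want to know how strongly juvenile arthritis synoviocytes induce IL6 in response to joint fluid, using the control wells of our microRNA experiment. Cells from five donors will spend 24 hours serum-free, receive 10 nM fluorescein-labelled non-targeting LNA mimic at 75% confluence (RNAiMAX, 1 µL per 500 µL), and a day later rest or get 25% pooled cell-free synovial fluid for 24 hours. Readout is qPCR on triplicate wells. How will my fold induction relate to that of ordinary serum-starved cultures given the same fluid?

RNAiMAX carries short RNA into cells in cationic lipid complexes. These can stress cells or trigger innate RNA sensors, mainly at high doses or with long or 5′-triphosphate RNA. A short, chemically modified control at 10 nM, with 1 µL of reagent per 500 µL, is a mild treatment for fibroblasts at 75% confluence.

Could transfection nevertheless distort your ratio? It would have to raise resting IL6 appreciably or leave the cells less able to respond. At these doses neither is likely, and any brief handling response has a day to fade before stimulation and two before harvest. Resting and stimulated wells also receive the same complexes, so any proportional effect on expression cancels.

Your fold induction should therefore be about the same as in ordinary serum-starved cultures on the same schedule, with differences between donors probably much larger than any transfection effect. Average the triplicates, calculate ΔΔCt against each donor's own resting control wells, and report the geometric mean fold change and its interval across the five donors.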